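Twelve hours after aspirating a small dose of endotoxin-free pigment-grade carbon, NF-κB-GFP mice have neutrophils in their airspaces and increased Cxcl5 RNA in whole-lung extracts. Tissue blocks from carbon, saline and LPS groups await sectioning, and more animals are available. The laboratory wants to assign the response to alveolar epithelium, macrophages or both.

Consider what each measurement requires. A cell stains only when its GFP exceeds a detection threshold. Neutrophil recruitment, however, reflects chemokines summed over many cells. Every cell could thus remain below threshold in an inflamed lung, while LPS pushes the same cells far above it. This explanation is unproven, but blank staining does occur after mild sterile exposure and excludes no cell type.

We therefore need an amplified measurement of the cells' own target genes, which qPCR provides. Whole-lung RNA mixes the sources, so first purify type II cells and neutrophil-free macrophages, making at least four independent preparations per treatment.

Each PCR cycle roughly doubles the product, so starting abundance is proportional to 2^(−Ct). Correcting for input gives ΔCt = target Ct − mean Ct of Actb and Hprt. Correcting for that population's baseline gives ΔΔCt = carbon ΔCt − saline ΔCt. Fold induction is then 2^(−ΔΔCt).

Apply this to Cxcl1, Cxcl5, Tnf, Nfkbia and Nfkbiz. Assign the response wherever several rise reproducibly, without requiring GFP. Attributing it to NF-κB needs direct evidence, such as DNA binding.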